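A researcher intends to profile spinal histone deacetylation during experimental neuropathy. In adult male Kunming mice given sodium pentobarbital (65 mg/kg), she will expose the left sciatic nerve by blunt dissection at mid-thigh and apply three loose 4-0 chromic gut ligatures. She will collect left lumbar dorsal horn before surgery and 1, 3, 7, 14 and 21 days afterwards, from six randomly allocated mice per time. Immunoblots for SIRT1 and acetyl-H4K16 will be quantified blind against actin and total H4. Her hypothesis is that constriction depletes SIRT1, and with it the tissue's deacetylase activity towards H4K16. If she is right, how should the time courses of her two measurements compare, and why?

SIRT1 uses NAD+ to remove acetyl groups from H4K16, so losing the enzyme lets the mark accumulate while acetylation continues. Could surgery alone do this? Pentobarbital clears within hours and wound effects largely subside over days, whereas constriction persists for weeks. Sham mice would help attribute changes to constriction, especially on days 1 and 3, but surgery is unlikely to explain a sustained shift or alter the predicted relationship.

If she is right, the time courses should be mirror images. As SIRT1/actin falls below its preoperative level, acetyl-H4K16/total H4 should rise, peaking around the SIRT1 minimum and receding if SIRT1 recovers. Histone acetylation turns over in minutes to hours, so little lag should be visible.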